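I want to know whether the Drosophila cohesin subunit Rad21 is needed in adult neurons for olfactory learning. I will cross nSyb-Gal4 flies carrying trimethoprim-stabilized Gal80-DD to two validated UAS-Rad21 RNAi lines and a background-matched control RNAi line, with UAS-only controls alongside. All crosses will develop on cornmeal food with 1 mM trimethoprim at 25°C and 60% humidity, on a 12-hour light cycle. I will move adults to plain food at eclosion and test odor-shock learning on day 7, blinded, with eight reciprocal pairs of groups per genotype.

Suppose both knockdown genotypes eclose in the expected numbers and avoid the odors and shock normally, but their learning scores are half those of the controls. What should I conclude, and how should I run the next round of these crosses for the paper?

Two RNAi lines giving the same deficit would make an off-target effect unlikely, and the matched RNAi and UAS-only controls would argue against background or insertion effects. Normal odor and shock avoidance would exclude gross sensory or motor failure. Every genotype gets trimethoprim, so the drug alone wouldn't explain it. I could be fairly sure that neuronal Rad21 knockdown impairs learning.

The timing is much less secure. Gal80-DD stays stable only while there is enough trimethoprim, and the drug arrives by feeding. That suits an adult, but my animals stop eating as wandering larvae and then spend about four days as pupae. Some drug may carry over, though I have no grounds to assume it lasts. Gal80 could decay and release nSyb-Gal4 well before I move anyone to plain food.

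That gap falls just when the mushroom bodies are being rebuilt. Gamma neurons prune and regrow their axons, and the alpha and beta lobes form. Cohesin supports transcription in postmitotic neurons, including the ecdysone response that drives pruning. Leftover drug might protect early pruning yet run out during later wiring. Normal eclosion doesn't reassure me, because flies with faulty mushroom bodies can emerge, smell and avoid shock while learning badly.

Could I simply keep some adults on trimethoprim? Normal learning in those flies would support an adult effect, but a persistent deficit could mean developmental damage, slow Rad21 recovery or incomplete repression. More drug in the larval food would still leave me relying on carryover. Temperature reaches a pupa whether it feeds or not, so it is the better switch for this question.

I would conclude that Rad21 is needed in neurons for normal learning, with the stage unresolved. For the paper, I will replace Gal80-DD with tub-Gal80ts, raise the same crosses at 18°C, and shift adults and their genetic controls to 30°C for seven days, beginning two days after eclosion. I will also test siblings kept at 18°C throughout, to catch leaky knockdown during development. If only the shifted knockdown flies learn poorly, I can claim an adult requirement with reasonable confidence. If the deficit disappears, a pupal origin becomes the likelier reading of the first round.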